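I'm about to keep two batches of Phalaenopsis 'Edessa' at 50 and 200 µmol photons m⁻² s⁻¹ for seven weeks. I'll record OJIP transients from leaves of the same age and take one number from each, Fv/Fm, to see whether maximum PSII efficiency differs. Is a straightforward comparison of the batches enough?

Yes. Growth light complicates things when you compare fluxes per reaction centre, because those differences can reverse or stop being significant once you allow for excitation moving between PSII units. Your only outcome is Fv/Fm, which uses the bottom and top of the transient and is untouched by that adjustment.

Give both batches the same dark adaptation, measure at the same time of day and make sure the pulse saturates. Calculate (Fm − F0)/Fm, average any repeat readings within each plant, and go ahead with your ordinary two-group comparison.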